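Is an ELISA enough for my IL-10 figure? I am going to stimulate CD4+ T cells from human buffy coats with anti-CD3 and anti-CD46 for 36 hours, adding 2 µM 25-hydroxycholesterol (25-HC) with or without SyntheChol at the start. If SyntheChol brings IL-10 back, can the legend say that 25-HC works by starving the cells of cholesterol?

No. In these cells, SyntheChol given with 25-HC restores SREBP-2 target transcripts as well as IL-10, so it lifts the block you meant to bypass. Cholesterol supply may contribute, but your ELISA cannot establish that.

Run vehicle, 25-HC, SyntheChol and both for each donor. Alongside IL-10, measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR against 18S, normalised to vehicle. Expect recovery in the combined wells. Then write "cholesterol reverses suppression of IL-10 and SREBP-2 targets", and test cholesterol-free carrier and cholesterol rescue of a statin block before mentioning starvation.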